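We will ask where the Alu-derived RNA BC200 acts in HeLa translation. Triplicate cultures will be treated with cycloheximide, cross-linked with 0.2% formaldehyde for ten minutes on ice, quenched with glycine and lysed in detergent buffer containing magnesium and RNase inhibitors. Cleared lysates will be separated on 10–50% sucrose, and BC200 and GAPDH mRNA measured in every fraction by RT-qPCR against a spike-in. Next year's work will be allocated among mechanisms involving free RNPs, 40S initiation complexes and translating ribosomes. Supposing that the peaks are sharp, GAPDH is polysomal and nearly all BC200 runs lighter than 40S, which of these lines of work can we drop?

The gradient records where amplifiable BC200 sits after lysis, dilution and hours of centrifugation. A light peak is expected if BC200 resides in a free RNP, but also if it was bound to an initiation complex or ribosome and fell off during preparation. The allocation depends on whether the design separates these cases.

General degradation and ribosome run-off can be set aside, because sharp peaks and polysomal GAPDH show that polysomes survived. Unequal extraction from different sucrose concentrations is covered by the spike-in, provided it is added before extraction. A naked spike-in would not report RNA lost through cross-linking to protein, although good recovery of polysomal GAPDH argues against wholesale loss from heavy fractions.

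Dissociation is harder to dismiss. Formaldehyde is meant to prevent it, but 0.2% for ten minutes on ice is a mild treatment, and nothing here measures what it captured. Cycloheximide and magnesium would keep GAPDH polysomal with no cross-linking at all. Initiation complexes are much more labile, and BC200 attached through a factor such as eIF4A or PABP might need several links to stay in place. If released at lysis, it would form a sharp light peak with no telltale smear. Both the free and the loosely bound models therefore predict the supposed result.

Even perfect capture would locate only the bulk of the RNA. A small or rapidly exchanging population could act on ribosomes, while a free RNP could control initiation by sequestering factors.

The useful next step is a formaldehyde titration, including an unfixed sample and reversing cross-links before extraction, that follows BC200 alongside labile factors such as eIF4A. If BC200 stays light when those factors are demonstrably retained on 40S complexes, work on stable ribosomal association can reasonably be scaled down.

On the present result alone, none of the three lines can be dropped without a substantial risk of discarding the real mechanism.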